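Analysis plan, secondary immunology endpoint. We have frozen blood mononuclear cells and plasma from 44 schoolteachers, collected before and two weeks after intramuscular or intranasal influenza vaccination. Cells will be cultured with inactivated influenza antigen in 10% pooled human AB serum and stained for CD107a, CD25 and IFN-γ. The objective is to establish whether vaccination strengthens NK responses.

Test antibody and cellular effects separately, because pooled serum's influenza IgG already supports CD107a and CD25, leaving both nearly flat across visits.

For antibody effects, compare CD107a on identical baseline cells in paired pre- and post-vaccination plasma, by vaccine type. Intramuscular vaccination can raise it, but laboratories disagree, so verify the direction.

For cellular effects, compare visits using IFN-γ in intact and protein G-depleted portions of one serum lot, stratified by cytomegalovirus status. CD25 cannot substitute, since it depends on IgG and type I interferon but not detectably on IL-2.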